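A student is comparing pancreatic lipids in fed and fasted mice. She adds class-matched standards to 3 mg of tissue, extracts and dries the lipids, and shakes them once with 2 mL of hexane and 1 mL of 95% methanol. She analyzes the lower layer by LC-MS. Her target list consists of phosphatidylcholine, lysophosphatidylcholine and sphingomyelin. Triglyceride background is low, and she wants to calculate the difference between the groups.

Question 1. When does this kind of cleanup cause a serious loss of analyte?

Answer. It does so when the targets include weakly polar lipids, notably ceramides. Water in the methanol shifts them into hexane, and at 5% water their signal can be less than half of that with anhydrous methanol. Someone measuring ceramides should start with about 2% water.

Question 2. Does that concern apply to her measurements?

Answer. It does not, because all three of her classes carry a phosphocholine head group and favor methanol from 0% to 5% water. Sphingomyelin contains a ceramide backbone, but it partitions with the phospholipids. Water has little effect on these lipids or helps slightly.

Question 3. How should she proceed?

Answer. She should keep the 95% methanol wash and use the data she has. She divides each peak area by that of its class standard, multiplies by the amount of standard added, and divides by tissue mass. She then compares fed and fasted animals as usual, treating each mouse as one replicate.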